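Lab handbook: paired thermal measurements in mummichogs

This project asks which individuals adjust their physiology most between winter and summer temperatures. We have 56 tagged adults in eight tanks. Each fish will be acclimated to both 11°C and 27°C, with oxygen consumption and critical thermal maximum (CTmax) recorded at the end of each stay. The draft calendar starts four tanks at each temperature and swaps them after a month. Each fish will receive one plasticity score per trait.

Half these fish would take their cold tests only a month after warm acclimation and a warm CTmax trial. That history can leave CTmax about 1°C higher and metabolism lower, while earlier cold seems to leave warm readings unchanged. Balancing the orders only halves the bias, so revise the calendar.

1. **Run all scored fish cold first, then give them about four weeks warm.** Otherwise, rankings partly reflect the schedule. Keep constant-temperature controls to reveal time and retesting effects.
2. **If both orders are required, lengthen the warm-to-cold leg.** Start with six to eight weeks. Check for a plateau in spare fish with matching histories, using new individuals each time because testing may harden them.
3. **Measure metabolism before CTmax, and minimize warm trials before cold measurements.** Letting some warm-first fish skip the warm trial separates hardening from slow acclimation.
4. **With both orders, fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`.** Log metabolic rate and add tank effects. Omit period, which duplicates the interaction. Individual slopes require replicate measurements.
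5. **Contrast orders at each temperature, with confidence intervals.** A gap only at 11°C suggests warm carryover. In that case, take the mean temperature effect from first-period data, which precede any swap.
6. **Score CTmax as warm minus cold and mass-corrected metabolism as log2(warm/cold).** Compare fish within orders and confirm conclusions in both, because starting warm shrinks the first score and inflates the second.
7. **Model variances separately by temperature if they differ.** The more variable reading dominates the score. Even independent readings give R² = Var(cold)/[Var(cold) + Var(warm)] between change and cold value, so that correlation cannot establish a trade-off.

The evidence comes from one species, time effects are not excluded, and these precautions are reasoned rather than tested. Keep the controls even when space is tight.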